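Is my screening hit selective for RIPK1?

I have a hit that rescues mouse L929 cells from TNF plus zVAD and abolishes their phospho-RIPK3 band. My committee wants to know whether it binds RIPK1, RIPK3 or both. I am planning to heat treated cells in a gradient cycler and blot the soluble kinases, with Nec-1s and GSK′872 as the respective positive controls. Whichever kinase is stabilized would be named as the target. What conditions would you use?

Decide the RIPK3 question with recombinant mouse kinase domain, and use your cellular thermal shift assay (CETSA) for RIPK1. Expect GSK′872 to overlap with DMSO on your RIPK3 blots, even at 20 µM, although it binds and inhibits the purified enzyme. Since a known binder can look inactive there, your scheme could label a dual inhibitor as selective. The lost phospho-RIPK3 band is no help, as RIPK1 inhibition alone would remove it.

First, run dye-based melts on both purified kinase domains. Each 25 µl reaction needs about 6–12 µg of protein plus SYPRO Orange. Dilute the hit in threefold steps from 30 µM, and include DMSO and, for RIPK3, 30 µM GSK′872. Ramp at 1 °C per minute between 25 and 80 °C.

Next, cut each trace off after its maximum and get Tm from a Boltzmann fit. Subtract the DMSO value, then fit the shifts against concentration C using ΔTm = ΔTmax × C/(K + C). Report K as apparent, since it can be over ten times the enzymatic IC50.

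Then confirm by ATP-site competition or ADP detection. For ADP detection, begin with four-hour reactions containing 10 µM ATP and either 10 nM RIPK3 or 200 nM RIPK1. Set complete RIPK3 inhibition with 1 µM GSK′872. If your hit neither shifts nor inhibits RIPK3 and GSK′872 does both, it probably misses that kinase domain.

Finally, give your L929 cells 20 µM hit for an hour, heat for three minutes across 44–52 °C, and blot RIPK1, with Nec-1s as the control. If you also blot RIPK3, start at 49–57 °C and recenter on the DMSO curve. Pursue a reproducible shift, but conclude nothing from its absence.

The missing GSK′872 shift is unexplained and rests on limited western blot data, which could hide small changes. Another ligand that reliably shifts RIPK3 in your cells could serve as a CETSA control.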